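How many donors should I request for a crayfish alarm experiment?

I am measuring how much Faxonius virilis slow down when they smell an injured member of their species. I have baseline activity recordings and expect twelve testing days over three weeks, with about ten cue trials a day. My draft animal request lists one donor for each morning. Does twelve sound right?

Three should be enough. Daily killing is customary because the cue is reported to fade within hours, but promptly frozen wound rinse remains active for about a month. A new donor every morning also makes donor differences inseparable from day effects.

Take three animals, including both sexes, chill them for ten minutes, and kill them by midline splitting without anesthetic. Cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water. Filter and combine the resulting 300 mL, then freeze it straight away at −20°C as fifteen 20 mL portions. That leaves three spares.

Each morning, thaw one and make it up to 200 mL. This gives ten 20 mL doses for 10 L tanks, with plenty of margin, since even a hundredfold dilution triggers alarm. Throw out whatever remains after about 3.5 hours.

Freezing has not worked for every lab, so scatter water controls across all three weeks and confirm that cue keeps reducing movement more than water does.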